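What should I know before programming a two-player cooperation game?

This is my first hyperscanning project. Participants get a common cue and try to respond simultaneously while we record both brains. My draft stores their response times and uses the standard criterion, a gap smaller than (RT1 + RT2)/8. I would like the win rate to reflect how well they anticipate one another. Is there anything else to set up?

Make the margin smoothly stricter for fast presses. With the standard criterion, two people can ignore each other, react flat out, and win much of the time, because speeded responses cluster together.

Take each RT in seconds since the cue. Define A = (exp(RT) − 1)/2.5 for values under 1.6 s, and A = RT for the rest. Your test becomes |RT1 − RT2| < (A1 + A2)/8. Don't convert the difference itself, or you lose the penalty.

Let players know that quick responses make the game harder, without giving away the math or the switch point. Offer about 5 s to plan and a 6 s response window, with penalties for jumping the cue or not pressing.

This has limited backing and mixed results between labs, so try it yourself with some pairs racing and others coordinating. If racing ties or wins, tighten the fast end further. Watch raw gaps too, because slow play gets generous margins.

If you need an exact replication, retain the standard criterion and report how often pairs raced.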